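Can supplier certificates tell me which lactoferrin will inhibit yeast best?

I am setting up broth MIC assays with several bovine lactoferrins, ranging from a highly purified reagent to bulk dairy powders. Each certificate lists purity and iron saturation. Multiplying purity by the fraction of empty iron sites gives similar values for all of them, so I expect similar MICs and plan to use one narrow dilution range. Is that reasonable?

No. Pure, intact lactoferrin can be about 16-fold weaker than fragment-rich powder, and removing its iron may barely help. Potent fragments are the likely reason, although the evidence is correlational and covers few products.

Look for fragments by SDS-PAGE at 2 and 100 μg per lane. Then prepare untreated, iron-depleted and iron-loaded portions of each product, remeasure protein and iron, and test them together up to 1,024 μg/ml. Comparing depleted products reveals the source effect, while comparing portions of one product reveals the iron effect.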